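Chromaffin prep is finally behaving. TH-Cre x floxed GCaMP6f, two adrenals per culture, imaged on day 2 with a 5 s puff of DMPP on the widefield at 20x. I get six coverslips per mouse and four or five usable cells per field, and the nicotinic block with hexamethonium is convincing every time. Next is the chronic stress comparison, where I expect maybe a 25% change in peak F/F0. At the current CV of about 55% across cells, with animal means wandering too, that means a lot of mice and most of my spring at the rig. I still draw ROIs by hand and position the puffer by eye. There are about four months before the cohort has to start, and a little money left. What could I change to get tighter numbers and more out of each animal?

I'd check your labeling first, then replace the puffer with fast perfusion and normalize each cell to its own maximum. TH-Cre can label chromaffin cells sparsely and unevenly, even with a Rosa26 reporter. Barely fluorescent cells give much smaller ratios, probably because autofluorescence dominates F0.

Plot your existing peak F/F0 against background-subtracted F0. If the small responders are dim with normal kinetics, suspect weak expression and analyze them separately. If GFP and TH staining confirms patchiness, consider Sox10-Cre, which can label nearly all chromaffin cells, more evenly. Four months is tight, so cross now and check the first litters, including for labeled glia.

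1. Spend the remaining money on valves and a small chamber, since pipette position adds scatter. Give near-maximal DMPP, say 30 µM, for 5 to 10 s, checking exchange with fluorescein.
2. Drop to 10x for roughly four times the cells, or plate in a smaller drop.
3. Follow with 50 mM KCl, then 5 to 10 µM ionomycin in 5 mM calcium. Report (F-F0)/(Fmax-F0), which cancels expression and autofluorescence. Keep KCl as a separate readout, because stress may change it too.
4. Segment the KCl image with Cellpose, using fixed inclusion rules.
5. Prepare one stressed and one control mouse together, blinded, and include mouse and day in a mixed model.

Pilot this on four to six mice, because extra cells won't remove differences between animals. Detecting 25% at 80% power takes about 11 per group if animal means have a CV of 20%, and seven at 15%. Try day 1 imaging too, as stress effects may fade in culture.

If ionomycin proves unreliable, Cre-dependent Salsa6f gives you a tdTomato reference, but also needs breeding now and won't fix sparse labeling. Fura-2 in reporter-negative littermates is quicker if you have UV excitation. Freeze the protocol a month before the cohort.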